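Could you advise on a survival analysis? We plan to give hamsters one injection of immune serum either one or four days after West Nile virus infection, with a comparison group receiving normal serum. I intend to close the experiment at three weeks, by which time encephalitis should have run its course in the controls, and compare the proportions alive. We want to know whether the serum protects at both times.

Extend observation to about day 100 before calling either group protected. In mice with some lyssavirus infections, one antibody dose can leave immunocompetent animals looking well after controls have died, only for fatal brain disease to follow. Findings vary between labs even there. For West Nile virus in hamsters this is a reason to check, and stopping at three weeks would hide any later deaths.

Keep recording weight and neurological signs, using the same humane endpoints throughout. Plot separate survival curves for the day-one and day-four groups, and give each group's survival both at the last control death and at the end.

Save brains from sick controls. If a treated hamster deteriorates late, measure its brain viral RNA by quantitative RT-PCR and report delayed disease if the load is comparable to theirs. A weak positive is insufficient, since healthy survivors may also retain RNA. If a group has no late illness, report durable protection for that serum schedule over the period observed.

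Amend the protocol now, with day-100 survival as the primary outcome.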